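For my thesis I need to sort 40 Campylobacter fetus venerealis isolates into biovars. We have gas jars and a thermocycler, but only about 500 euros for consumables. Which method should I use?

Use the lead acetate H2S test in cysteine medium, read to five days, and check negatives by PCR. H2S defines the biovars, with intermedius positive and venerealis negative, but the standard 72-hour reading can miss roughly a fifth of intermedius isolates. This should fit your budget, with gas sachets the main cost.

1. Grow pure cultures on blood agar for 48 to 72 hours at 37°C microaerobically.
2. Inoculate duplicate tubes of Brucella broth containing 0.02% cysteine with a standardised suspension. TSI is too insensitive.
3. Hang a lead acetate strip under each loose cap, clear of the medium.
4. Include both biovars and an uninoculated tube in every run.
5. Incubate microaerobically in a sealed jar and read at 72 hours and five days. Blackening at either is positive. A negative needs good growth and the full five days, which catches most slow producers.

If the subspecies isn't firmly established, confirm it by PCR for both nahE and ISCfe1, because subspecies fetus also produces H2S and glycine tolerance can mislead.

Check five-day negatives with the L-cysteine transporter PCR published by Farace and colleagues, which gives 714 bp for intermedius and 310 bp for venerealis. Boiled lysates keep it cheap, and it is the better first choice if your isolates grow poorly, although it can't separate intermedius from subspecies fetus. An intact transporter doesn't guarantee detectable H2S, so if a strip-negative isolate gives 714 bp, favour intermedius but report both results. Sequencing all 40 would exceed your budget, so reserve that for disagreements.

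Try the controls and five isolates first, and photograph the strips at both readings for your thesis.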